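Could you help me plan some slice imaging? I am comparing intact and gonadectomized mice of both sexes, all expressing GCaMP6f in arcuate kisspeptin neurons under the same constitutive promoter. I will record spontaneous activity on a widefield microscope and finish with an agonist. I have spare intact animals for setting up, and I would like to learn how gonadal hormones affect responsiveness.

Set aside gonadectomized animals for setup too. In either sex, their resting signal can be severalfold higher despite that promoter, seemingly unchanged indicator levels and no additional baseline activity. Light optimized on your intact spares may therefore clip their agonist responses.

1. Apply your strongest stimulus to pilot slices from every group, since the exact brightness gap is uncertain.
2. Reduce illumination until no cell saturates.
3. Check that intact events still stand above noise.
4. If they do not, equalize baseline brightness with separate, documented light powers at constant exposure and gain.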